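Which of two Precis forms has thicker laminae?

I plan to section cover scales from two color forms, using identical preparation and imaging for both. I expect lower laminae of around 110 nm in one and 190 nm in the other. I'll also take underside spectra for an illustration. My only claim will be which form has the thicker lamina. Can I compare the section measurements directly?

Best answer: Yes. Trouble arises when you convert between thickness and exact wavelength. Precis underside spectra can run roughly 60 nm redder than an ideal film predicts, implying about 20 nm more thickness than sections give. The cause is unsettled and results vary among labs, so anyone making that conversion should check spectra against sections on their own equipment.

You are only ranking two identically measured groups with a large expected gap, and a shared bias cannot reverse that order. Compare the raw sections as planned, with no calibration.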